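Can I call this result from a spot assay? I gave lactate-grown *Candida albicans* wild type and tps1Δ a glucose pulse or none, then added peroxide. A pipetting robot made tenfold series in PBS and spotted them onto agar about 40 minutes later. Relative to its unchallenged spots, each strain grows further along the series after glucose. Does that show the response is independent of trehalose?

Not yet, because your mutant may be dying on the robot deck. PBS can kill lactate-grown tps1Δ cells within 20 minutes, probably through hypoosmotic shock, and spots register that loss just as spread plates do. Your unchallenged row compensates only if challenged cells lose the same fraction. Glucose and peroxide could each alter that fraction, and a robot will reproduce the error faithfully.

Load separate rows with PBS, fresh medium and 1 M sorbitol. Run both strains under every treatment through the full 40 minutes, count spots with separate colonies, and divide by the matching counts from medium. If sorbitol gives good recovery, rerun the assay with it in every dilution well and wash, including those for the wild type, and shorten the wait.

Use prototrophs with matched markers. Lower the mutant's peroxide dose until you could see a shift either way, then compare its glucose and no-glucose rows at that dose.

The mutant's apparent protection may vanish. Which of these changes matters most is unsettled, so vary the diluent alone if you need to know.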